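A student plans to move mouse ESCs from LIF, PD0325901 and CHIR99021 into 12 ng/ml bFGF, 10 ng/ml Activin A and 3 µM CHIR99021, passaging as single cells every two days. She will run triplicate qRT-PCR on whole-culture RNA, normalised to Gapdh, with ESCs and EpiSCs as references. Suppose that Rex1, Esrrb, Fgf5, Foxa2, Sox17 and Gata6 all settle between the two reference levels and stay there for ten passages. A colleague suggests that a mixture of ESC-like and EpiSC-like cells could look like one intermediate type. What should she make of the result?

My first thought is that the colleague's arithmetic is sound. Whole-culture RNA gives an average, and a dish containing both reference types would put all six markers between the references. So I need to ask whether such a mixture would last under these conditions.

Mouse EpiSCs generally survive single-cell dissociation poorly, and 3 µM CHIR99021 pushes them towards differentiation. Dissociation every two days should therefore select strongly against conventional EpiSC-like cells. Two independent populations would also need closely matched net growth. As a rough illustration, a 1.5-fold advantage per passage shifts their ratio nearly sixtyfold over ten passages, which would show up as drifting markers. A fixed mixture seems unlikely to me.

A mixture that is continually replenished is harder to exclude. Cells could switch states, or self-renewing cells could keep shedding differentiated progeny, giving a steady average. Activin with CHIR favours mesendoderm, so a small differentiated minority could supply the Foxa2, Sox17 and Gata6 signals. That would not by itself explain substantially reduced Rex1 and Esrrb, however. For those to fall severalfold, most cells must have changed. She can also check, using linear expression values, whether one mixing fraction fits all six genes. A poor fit would argue further against a simple blend.

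I would read this as a stable culture with an intermediate expression profile, more likely an adapted state with some cell-to-cell variation than ordinary ESCs and EpiSCs growing side by side. Before claiming a single intermediate cell type, she should use single-cell qPCR or RNA FISH to look for Rex1 or Esrrb together with Fgf5 in Oct4-positive cells, and check whether the endoderm markers sit in separate cells. Co-expression would support her reading, whereas two distinct clusters would support her colleague's.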